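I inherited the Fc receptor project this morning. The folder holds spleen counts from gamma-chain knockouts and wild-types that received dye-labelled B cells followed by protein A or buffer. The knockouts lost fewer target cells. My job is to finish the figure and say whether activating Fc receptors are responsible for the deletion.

Normally I would compare strains and credit the missing receptors, but that assumes protein A meets equivalent IgG in both. It acts through antibody complexes, and this knockout may make a different antibody mixture. A total IgG assay would miss a subclass shift.

I'll repeat the transfer after preloading every mouse, buffer controls included, with a single batch of polyclonal IgG. Then I'll score each strain's loss against its own controls. Continued protection would point towards the receptors, whereas restored deletion would make them dispensable in this setting. For now, my legend can only describe a strain difference.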